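Whatever else absorbs or glows at my wavelength gets counted as the thing I'm measuring. That links both of today's readings. In one, dipicolinic acid is boiled out of bacterial spores and estimated by ultraviolet absorbance against buffer. Mutants with hardly any can look normal, because unidentified substances absorb there too. Each preparation needs its own unboiled control.

In the other, fluorescence tracks crosslinking in gels of silk and tissue matrix. The crosslinking reagents dim the matrix's own glow, possibly by oxidizing it, so progress is understated. In neither case can one generic blank stand for every sample.

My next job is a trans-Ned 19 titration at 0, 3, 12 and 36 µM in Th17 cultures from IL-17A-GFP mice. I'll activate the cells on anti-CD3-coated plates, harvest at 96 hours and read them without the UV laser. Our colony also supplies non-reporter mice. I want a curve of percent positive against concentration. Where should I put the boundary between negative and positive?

Each dose is like a separate spore preparation, with a background of its own, and as in the gels, it's my addition that changes it. Trans-Ned 19 is fluorescent and can leak into the GFP channel even with UV off. With one vehicle-based boundary, I could draw a smooth, reproducible induction curve out of brightened negative cells.

I have no equivalent of an unboiled aliquot, so I'll borrow the gel makers' control of background material plus all the reagents. That means non-reporter T cells at 0, 3, 12 and 36 µM, activated, cultured, washed and acquired alongside the reporters. Each will supply a boundary at its 99.5th percentile, and each point on my curve will use only the boundary from its own concentration.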